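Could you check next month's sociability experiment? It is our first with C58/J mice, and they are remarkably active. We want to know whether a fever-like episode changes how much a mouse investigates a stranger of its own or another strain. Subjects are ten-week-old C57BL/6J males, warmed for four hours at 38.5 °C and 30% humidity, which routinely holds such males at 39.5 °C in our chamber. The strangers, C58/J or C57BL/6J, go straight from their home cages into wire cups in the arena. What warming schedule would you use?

Use your existing schedule. A chamber setting needs working out afresh, from several degrees lower, when a new strain is going to be heated, because strains can require air temperatures about 5 °C apart. Your C58/J mice only sit in the arena. The animals being warmed are the same strain, sex and age as always, in the same chamber, so 38.5 °C stands.

Keep humidity at 30%, and give warmed subjects and unheated controls 0.5 ml of saline at the start, midpoint and end. Take temperatures every five minutes during the climb and at least every twenty thereafter. As on any run, ease the heat back near 40 °C, and take out and cool a mouse that is distressed or reaches 40.5 °C.

Finish with twenty minutes apiece at 32 °C, 28 °C, 23 °C and room temperature. Wait for normal body temperature and for the extra grooming to stop, since grooming would eat into investigation time. Then run the test with the cup positions counterbalanced.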